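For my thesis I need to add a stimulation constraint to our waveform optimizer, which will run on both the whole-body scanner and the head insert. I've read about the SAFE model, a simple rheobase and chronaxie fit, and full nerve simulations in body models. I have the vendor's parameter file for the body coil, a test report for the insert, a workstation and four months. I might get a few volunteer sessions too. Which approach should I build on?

Build on SAFE. It handles arbitrary waveforms, is cheap enough to run inside an optimizer, and with the vendor's file should closely match what the body scanner will accept. Give each coil its own parameters, because the body coil's won't transfer to the insert.

The alternatives have narrower uses:

- A rheobase and chronaxie model is the better starting point for the insert if its report only gives thresholds against rise time. Use the convolution form so it handles arbitrary waveforms, and keep it swappable with SAFE.
- Full nerve simulations are best for designing coils or locating stimulation, but need winding geometry and would probably consume your four months.

Spend the first month reproducing the console's predictions for trapezoids, EPI and spirals, starting from the open source safe_pns_prediction code or PyPulseq's implementation. Use the second to add the constraint at every time point, combining axes by root sum of squares and targeting 80% of the limit. Fit and validate the insert model in the third, leaving the fourth for writing.

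Ask the insert's manufacturer for SAFE parameters and apply for ethics approval now. A few volunteer sessions can check your predictions, but won't establish population limits, so keep the scanner's monitor active. If the insert is asymmetric and its thresholds come from the bench, allow extra margin on the left-right axis, where deeper head placement and younger participants can make 80% too generous. This varies by coil, so test that axis first, including young adults at the deepest working position, verified on localizers.

Evaluate the whole sequence in physical gradient axes, since slice rotation and neighboring pulses can push a passing waveform over the limit.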